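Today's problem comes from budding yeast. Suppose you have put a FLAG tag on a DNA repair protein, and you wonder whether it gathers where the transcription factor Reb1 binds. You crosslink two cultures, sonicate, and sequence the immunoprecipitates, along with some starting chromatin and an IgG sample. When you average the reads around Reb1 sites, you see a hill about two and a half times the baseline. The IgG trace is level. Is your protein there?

The customary move is to compare the hill with IgG and say yes. But accessible chromatin can give up two or three times as much DNA before immunoprecipitation, and IgG libraries are often too sparse to show it. Removing duplicates and correcting mappability won't help. You need to ask how many ChIP reads you get per read of starting chromatin, or input.

First, make sure that input comes from the same cells and protocol, at similar depth. Process everything identically, deduplicating each replicate before pooling and counting each read once, at its midpoint.

Second, give every Reb1 site an unbound partner at the same gene, equally far from a corresponding landmark.

Third, sum reads across sites in each bin. Call the ChIP totals Ct and Cc, for test and control, and the input totals It and Ic. Plot all four, widening bins if input is thin. Does input have the same hill?

Fourth, plot Ct/It and Cc/Ic, and calculate R = (Ct/It)/(Cc/Ic). Library sizes cancel. This is the decisive step, because R near one means no detectable enrichment beyond input, however handsome the hill.

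Fifth, run Fisher's exact test on [[Ct, It], [Cc, Ic]] in each bin. For a local peak, likewise compare the center with two flanks of the same combined width.

Sixth, shuffle test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. If it clearly exceeds 1%, tighten your threshold. Check also that a known binding site survives normalization.

Finally, even R above one does not prove binding. A dip in input can raise the ratio, so look for one. Active promoters and heavily transcribed genes can also come down without the target, and Reb1 sits mostly at promoters. Repeat the FLAG ChIP in untagged yeast and require the enrichment to vanish, or confirm it with an independent assay.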